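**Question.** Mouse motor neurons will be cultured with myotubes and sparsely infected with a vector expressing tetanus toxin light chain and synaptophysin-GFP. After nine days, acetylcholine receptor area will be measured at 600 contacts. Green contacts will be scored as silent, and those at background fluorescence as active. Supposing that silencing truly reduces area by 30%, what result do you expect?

**Model answer.** A detectable marker is being equated with a functional state. Whenever function can occur without the marker, true cases are undercounted. Vaccine antigens fused to assembling peptides offer an example: a fusion can show no particles yet still improve antibody responses, for reasons that remain unproven.

Here the toxin, being an enzyme, may cleave the release protein VAMP2 while GFP stays at background. Some "active" contacts would then be silent, so the reduction will probably appear smaller than 30%, and might be dismissed. Measuring 600 contacts does not correct this.

In sparsely infected neuronal cultures, many GFP-negative terminals can have lost VAMP2, and a stricter cutoff does not exclude them. Whether motor terminals behave likewise should be checked with an antibody to uncleaved VAMP2, using toxin-free cultures as the baseline. To estimate the full effect, infect sister cocultures on the same day with reporter-only virus and compare GFP-positive contacts across the two conditions.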